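"Fructose bisphosphate is the inferior fuel" would be a hasty reading of protein synthesis in desalted yeast extract. Creatine phosphate does win there, but in crude extract it can lose. Desalting probably removes small helpers that the sugar's metabolism requires and its rival can do without. A ranking can thus reflect how well the surroundings suit each contestant.

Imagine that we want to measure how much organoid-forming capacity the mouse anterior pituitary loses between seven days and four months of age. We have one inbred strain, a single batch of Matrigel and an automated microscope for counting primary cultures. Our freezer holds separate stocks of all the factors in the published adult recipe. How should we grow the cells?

Again we have contestants of different origin and a ready-made environment fitted to just one, so the other risks performing below its ability. Take the adult recipe as the desalted extract, adult cells as creatine phosphate, and pup cells as the sugar. With that recipe alone, a steep decline with age would look almost flat.

The analogy can't tell us what to change. The extract probably lacks something, whereas adult medium holds neonatal cells back with its extra factors, perhaps because they already make some themselves. We should therefore grow each preparation in both complete and reduced medium. For the latter, keep the supplemented base and add just RSPO1, EGF, SB202190 and cholera toxin at established doses. Neonatal yield rises sharply, while adult yield shows no detectable shift. Seed 10,000 cells per dome from three or more preparations per age, check that the adults do equally well in both media, and estimate the decline chiefly from the reduced one.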